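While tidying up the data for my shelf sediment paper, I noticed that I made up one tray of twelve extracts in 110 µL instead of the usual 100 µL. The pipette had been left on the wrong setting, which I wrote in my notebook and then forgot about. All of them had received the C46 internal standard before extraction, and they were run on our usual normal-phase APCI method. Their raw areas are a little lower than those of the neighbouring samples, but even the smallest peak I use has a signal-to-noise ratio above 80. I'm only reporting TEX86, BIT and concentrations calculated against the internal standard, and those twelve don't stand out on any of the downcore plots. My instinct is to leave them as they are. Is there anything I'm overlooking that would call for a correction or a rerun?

No, you can leave them as they are. The extra 10 µL diluted the GDGTs and the C46 standard equally, so it cancels out of your concentrations, just as it does from TEX86 and BIT. You'd expect raw areas about 9% lower, which fits what you see and is harmless at a signal-to-noise ratio above 80.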